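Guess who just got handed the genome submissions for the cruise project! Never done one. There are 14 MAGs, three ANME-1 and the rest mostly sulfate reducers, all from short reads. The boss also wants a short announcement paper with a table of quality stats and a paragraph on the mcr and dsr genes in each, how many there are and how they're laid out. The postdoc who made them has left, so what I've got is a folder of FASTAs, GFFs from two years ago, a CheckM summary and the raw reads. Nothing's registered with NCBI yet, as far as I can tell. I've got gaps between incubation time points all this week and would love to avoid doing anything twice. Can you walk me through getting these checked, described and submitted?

Settle the sequences first, submit second and write last, because changing a contig later means redoing statistics, coordinates and locus tags. Today, ask your boss whether a cruise BioProject exists, and email the postdoc for methods, the full assemblies and which reads produced each MAG. Gather collection dates, coordinates and depths too.

Between time points, run CheckM2, GUNC, GTDB-Tk and NCBI's FCS contamination screens, and map the reads back for coverage. Collect size, contig count, N50, GC, completeness, contamination and RNA genes in one spreadsheet. MIMAG high quality needs over 90% completeness, under 5% contamination, all three rRNAs and at least 18 tRNAs, so expect mostly medium quality from short reads.

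Before freezing the FASTAs, search them for mcr and dsr with tblastn, as the old GFFs may miss broken genes. Check each hit's length, neighbors, coverage and distance from a contig end. Expect mcrBGA together in ANME-1, and dsrAB, usually with dsrD, in the sulfate reducers. Count intact copies separately from fragments, and search the full assembly or reads for anything missing before calling it "not recovered."

Some ANME-1 carry a second, truncated mcrA (about 1.4 kb rather than 1.7) between XerC/XerD-type integrases. If that's the only one annotated, search the raw DNA from mcrG to the contig end for a remnant of the operon copy. If you find one and reads support both loci, report a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA. With too little sequence to search, leave copy number unresolved.

Meanwhile, register one BioProject and a BioSample per environmental sample, and send the reads to SRA. Each MAG then needs its own MIMAG BioSample linked to its source. Email NCBI early to agree on organism names, since GTDB names don't always transfer, and confirm their current completeness requirement. Any MAGs that fall short can go on Zenodo. Upload the rest as a batch with assembly methods and coverage, request PGAP annotation and set a release hold. That is much easier than making old GFFs pass validation, which is only worthwhile if they were hand curated.

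Allow several weeks for processing, and draft the methods while you wait. Microbiology Resource Announcements is a natural home, and it needs the data public at submission. Finish the table and gene paragraph from the PGAP files so your locus tags match what readers download, giving coordinates for any fragments PGAP skips.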